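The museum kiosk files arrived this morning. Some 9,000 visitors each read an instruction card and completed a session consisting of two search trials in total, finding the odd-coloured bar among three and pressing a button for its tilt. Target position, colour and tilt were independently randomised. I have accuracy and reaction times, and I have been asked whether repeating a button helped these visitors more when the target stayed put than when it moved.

Response priming can outlast a single trial, and its spatial reach may differ with its age. In a long run, the preceding response can appear strictly tied to position while responses from further back help elsewhere. That possibility would normally send me to several lags and a comparison of graded, complete and absent transfer.

These visitors did two trials each, however. The second has exactly one predecessor, and there are no older search responses whose influence I could miss. The ordinary consecutive-trial comparison uses their entire history.

I will keep visitors who answered both trials correctly and regress second-trial reaction time on button repetition, position repetition, their interaction and colour repetition. Each person supplies one outcome, so ordinary regression will do. I will report switch-minus-repeat differences for stationary and moved targets, with confidence intervals, and use the interaction to answer the question. I will also check second-trial errors for a speed–accuracy trade-off. The write-up will describe the effect of the immediately preceding response, which is what the kiosk measured.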